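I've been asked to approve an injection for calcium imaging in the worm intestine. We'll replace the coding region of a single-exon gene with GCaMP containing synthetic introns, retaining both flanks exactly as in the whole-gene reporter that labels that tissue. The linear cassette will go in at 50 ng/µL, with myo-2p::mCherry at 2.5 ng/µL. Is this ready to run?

Marker bleed-through is the obvious concern, but ours is red and in the pharynx, away from our green intestinal signal. I pause longer over exchanging the body of a gene, since control elements can go with it. That catches people with glb-12, whose flanks work in the somatic gonad only if its native introns are included or co-injected. They probably supply enhancers that synthetic introns can't.

For that to happen, though, there must be native introns to lose, and a single-exon gene has none. There is nothing of that kind to add back. I'll approve the mix as written, establish several lines, and image animals with clear intestinal expression as usual.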